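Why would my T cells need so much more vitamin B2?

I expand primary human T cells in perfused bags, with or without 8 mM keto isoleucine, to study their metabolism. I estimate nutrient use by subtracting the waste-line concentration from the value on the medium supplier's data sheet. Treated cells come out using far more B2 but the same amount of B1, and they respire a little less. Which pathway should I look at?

Your starting value describes medium without keto isoleucine. At millimolar doses, that additive can deplete riboflavin (B2) in the bottle, perhaps by half or more, while barely changing B1. Your extra "uptake" may never have reached the cells, and a shortage could affect respiration.

Evidence across media is sparse, so measure B2 in both finished feeds, fresh and after your usual hold, using a labeled internal standard. Recalculate from each bag's own inlet, subtracting any loss seen in a cell-free bag. If the treated feed is low, restore B2, verify the level and repeat the respiration measurement before pursuing pathways.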